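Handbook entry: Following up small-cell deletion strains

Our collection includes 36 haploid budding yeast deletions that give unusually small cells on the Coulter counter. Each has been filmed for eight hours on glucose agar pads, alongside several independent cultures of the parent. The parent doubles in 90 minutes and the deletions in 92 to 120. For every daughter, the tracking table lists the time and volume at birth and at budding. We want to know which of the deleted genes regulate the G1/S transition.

Score each strain by how many minutes its daughters spend in G1, relative to parent daughters born at the same size.

1. **Use duration as the readout.** At a given birth size, G1 length barely depends on growth rate. Volume gain does, because ln(V_exit/V_birth) = μT, with μ the specific growth rate and T the G1 duration. With identical timing, a strain doubling in 120 minutes has a quarter less log gain than our parent. A volume score would suggest that it lacks an inhibitor, and could conceal a true delay.

2. **Keep daughters born at least 100 minutes before filming stops.** Later births selectively lose long G1 phases. Collect at least 100 per strain.

3. **Match birth sizes.** Divide the overlap between the central 80% of mutant and parent birth volumes into ten equal-width bins. This is needed because small newborns normally wait longer.

4. **Calculate the score.** Subtract the parent's median duration from the mutant's in each bin, then average the differences. Negative scores suggest that the gene restrains G1/S, and positive scores that it promotes G1/S.

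5. **Test significance.** Run a rank-sum test per bin and pool the evidence by Fisher's method, starting with a cutoff of 0.001.

6. **Score the parent replicates identically.** False hits survive even this cutoff, so use the replicates to estimate their frequency and set a minimum effect.

7. **Cross-check size-matched gain.** Reduced gain with normal timing indicates a growth defect. Shorter G1 without reduced gain is probably noise. Longer G1 with reduced gain is ambiguous in very slow strains.

8. **Check the premise.** It is supported for daughters at doubling times of 86–124 minutes, and assumes that genetic slowing resembles nutritional slowing. Film the parent on carbon sources spanning the mutants' rates and confirm that the curves of duration against birth size coincide.

9. **Confirm hits with 300 daughters.** Because we time budding, even a confirmed hit could affect bud emergence rather than commitment.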